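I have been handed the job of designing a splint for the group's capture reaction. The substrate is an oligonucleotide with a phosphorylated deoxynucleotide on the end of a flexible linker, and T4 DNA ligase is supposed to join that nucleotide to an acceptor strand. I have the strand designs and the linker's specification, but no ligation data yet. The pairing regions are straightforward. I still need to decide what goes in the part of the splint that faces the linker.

My instinct is to fill it with adenines, since they stack like a helix. But that stiffness could hold the junction farther away than the linker reaches. Whatever I put there must either fit or loop out, and thymidines seem much better at looping out.

I will estimate the linker's typical span as 0.79 times its extended phosphate-to-phosphate length. Then I will find the number of bases, n, that matches it, using d = √[(3.3m)² + (20 sin(17.3° × m))²] ångströms with m = n + 1. For hexaethylene glycol, the target is about 19 Å, so I want two thymidines. Leaving out the spacer altogether would also ligate poorly.

The rule rests on one tether and one junction, so for any other linker I will test neighboring lengths too. I will use 3.3 µM substrate, 4 µM ligase, 1.25 equivalents each of splint and acceptor, and at most 33 µM ATP. If a denaturing gel time course shows mostly untouched substrate, I will revisit the spacer. If adenylate builds up, I will lower the ATP.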